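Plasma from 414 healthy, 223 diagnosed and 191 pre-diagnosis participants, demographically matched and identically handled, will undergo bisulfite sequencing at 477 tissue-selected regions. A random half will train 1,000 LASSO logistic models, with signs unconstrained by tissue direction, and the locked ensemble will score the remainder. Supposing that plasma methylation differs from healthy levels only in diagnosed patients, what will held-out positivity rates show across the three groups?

I first ask whether regions chosen in tissue will behave in plasma. Tissue comparisons rely on abundant tumour DNA, whereas plasma DNA is scarce and comes mostly from blood cells. Some regions may therefore be uninformative or even shift in the opposite direction, and unconstrained coefficients could exploit those shifts.

Could that make accuracy depend on a hidden confounder? The models learn their weights from plasma, so they do not need tissue directions to hold. A reversed marker might reflect the body's response to disease, which limits claims of tumour origin. To raise pre-diagnosis positivity, though, something would have to distinguish those samples from healthy ones. Matching and identical handling remove the obvious routes, and the supposition itself excludes a methylation difference.

I also consider overfitting, particularly if pre-diagnosis samples are labelled as cases during training. The models could learn noise and need a different threshold, but that noise would not separate new samples. With the ensemble locked, any extra false positives would affect healthy and pre-diagnosis participants equally.

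I therefore expect high positivity only in the roughly 112 held-out diagnosed patients, with the exact sensitivity depending on the strength of their signal. The roughly 96 pre-diagnosis participants should test positive at the same false-positive rate as the roughly 207 healthy ones. At 95% specificity, for example, that means about five and ten positives respectively, with sampling differences of a few percentage points. The test would detect diagnosed disease and correctly show no advance detection.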